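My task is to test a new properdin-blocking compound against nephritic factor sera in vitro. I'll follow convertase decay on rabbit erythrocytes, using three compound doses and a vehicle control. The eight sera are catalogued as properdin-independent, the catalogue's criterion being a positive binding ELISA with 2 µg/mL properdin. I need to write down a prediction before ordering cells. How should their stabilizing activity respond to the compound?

The easy prediction is activity with or without the drug. But that would use a label earned by binding, at one concentration, to forecast function at quite different concentrations. When the label requires only a signal above cutoff, sensitive and insensitive samples can both earn it.

The catalogue's properdin dose is below circulating levels, and most antibodies of the properdin-inhibited type remain positive there. If any are among my eight, they should look inactive with vehicle and become active as blockade takes hold. Competition with properdin might explain this, though it hasn't been proved. I could easily blame the compound for a strange stabilizing effect, when it had merely revealed an antibody that was misfiled.

So I can't predict a uniform response: ELISA positivity with properdin doesn't show that these sera are independent. I'll type them first, mixing each equally with normal serum and running time courses with and without the established inhibitor Salp20, at 6.25 µg/mL of undiluted serum. Each condition gets its own pooled normal control and donor cutoff. I'll support the assignments with binding curves at zero, 0.5–4 µg/mL and higher properdin. Only for sera active in both functional conditions will I predict stabilization with both vehicle and compound.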